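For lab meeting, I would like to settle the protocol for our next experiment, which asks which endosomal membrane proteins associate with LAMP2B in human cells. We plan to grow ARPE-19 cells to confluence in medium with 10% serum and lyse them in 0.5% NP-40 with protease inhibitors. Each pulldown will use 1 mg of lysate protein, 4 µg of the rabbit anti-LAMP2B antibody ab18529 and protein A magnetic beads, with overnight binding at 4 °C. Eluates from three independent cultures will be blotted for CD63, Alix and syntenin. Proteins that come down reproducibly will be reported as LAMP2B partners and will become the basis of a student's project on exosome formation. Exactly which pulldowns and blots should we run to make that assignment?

The obvious design compares anti-LAMP2B with rabbit IgG and accepts reproducible enrichment. That handles sticking to beads or immunoglobulin, but it cannot tell us whether this particular antibody captures something besides LAMP2B. Three cultures would reproduce that error faithfully.

There is a specific reason to care. LAMP2 isoforms differ mainly in their membrane span and short cytoplasmic tail, so isoform-selective antibodies target that end. The tail carries a tyrosine-based lysosomal sorting motif, and CD63 ends in a similar one. Cross-reaction is only a possibility, but 4 µg of antibody overnight gives weak binding ample opportunity. Because CD63 binds syntenin, which binds Alix, one mistaken capture could produce all three hits. A clean LAMP2B western would not exclude this, and competing peptide would block both intended and cross-reactive binding. Removing LAMP2B while keeping the antibody separates them.

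Serum is less troubling, since washing the monolayer removes most bovine material. NP-40 could leave small membrane patches intact, so even a real signal would establish association in the extract rather than direct contact. The antibody might also displace tail-binding partners, making negative results inconclusive.

We should therefore make a LAMP2B-specific knockout in ARPE-19 by targeting its unique exon, retaining the other isoforms. For each of three independent cultures, we run ab18529 and matched rabbit IgG pulldowns from both parental and knockout cells, using your amounts and conditions. We blot inputs and eluates side by side for LAMP2B, CD63, Alix and syntenin, running CD63 non-reduced and using detection that avoids the pulldown antibody. Total LAMP2 on the eluates will show whether other isoforms are captured.

We call a protein LAMP2B-associated only if it exceeds IgG in parental cells and falls to background in the knockout in all three replicates. Its input level must remain comparable, since losing LAMP2B could alter its abundance. Anything recovered equally from the knockout is being captured independently of LAMP2B.

I expect LAMP2B itself to come down, but cannot predict which candidates will survive. I am confident that the student's project should wait for the knockout comparison.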